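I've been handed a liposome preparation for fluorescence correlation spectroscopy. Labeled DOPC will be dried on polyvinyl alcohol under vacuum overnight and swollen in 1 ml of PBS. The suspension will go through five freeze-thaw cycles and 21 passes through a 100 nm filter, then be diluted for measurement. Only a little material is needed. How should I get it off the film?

Residual chloroform would be the usual worry, but a night under vacuum deals with it.

I do pause at collecting something that grows crowded on a support, because it may carry that crowding into the sample. In saline, DOPC swells as attached hemispheres, and tapping brings them off in clusters. Anyone wanting isolated giant vesicles would need a sparse film and gentle pipetting.

For that to spoil a measurement, though, the harvested structures have to survive until they are measured. Mine won't. Freezing, thawing and extrusion break the giant membranes and reseal them as small liposomes, whether they started alone or in bunches.

Ordinary tapping will therefore do, with no need to thin the lipid film. I'll swell for about an hour, tap the chamber, draw off the suspension, and take it straight to the freeze-thaw cycles and the extruder.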